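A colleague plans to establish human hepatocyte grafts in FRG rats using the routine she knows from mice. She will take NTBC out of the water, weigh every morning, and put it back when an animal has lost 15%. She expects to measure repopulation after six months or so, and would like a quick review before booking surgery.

These recipients are rats, and even a 10% trigger leaves only about a third alive at five months. In those that become moribund, weight seems a poor guide to liver injury, though this hasn't been put into figures. Most survive five months on a different regimen, whose parts have not been shown to help individually. She should adopt it whole: inject retrorsine (30 mg/kg, intraperitoneal) fourteen days before grafting, and from seven days before, repeat a week of 0.2 mg/L NTBC followed by four days of 5 mg/L.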